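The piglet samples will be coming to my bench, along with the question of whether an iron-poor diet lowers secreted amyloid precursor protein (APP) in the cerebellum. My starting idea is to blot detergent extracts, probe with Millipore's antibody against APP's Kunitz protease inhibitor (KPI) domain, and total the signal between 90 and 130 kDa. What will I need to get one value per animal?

My signal will come from whatever binds the antibody, potentially including full-length APP, so it cannot demonstrate secretion. In human frontal cortex extracts, this antibody detects an unidentified 100 kDa band besides the 120 kDa band matching cleaved APP. Piglet cerebellum is an open question, but the same band would inflate my totals.

I'll first compare the KPI signal with the upper bands from pig-reactive antibodies specific to the cleavage products sAPPα and sAPPβ. I'll report whatever aligns as pooled KPI-containing APP and measure any unmatched band separately.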